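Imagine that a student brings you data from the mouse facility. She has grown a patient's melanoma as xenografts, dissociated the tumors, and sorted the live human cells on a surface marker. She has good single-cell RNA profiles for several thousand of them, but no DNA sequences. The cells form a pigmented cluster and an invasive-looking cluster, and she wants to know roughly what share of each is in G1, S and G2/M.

Before choosing a tool, recall when default phase labels can mislead us. Seurat calls a cell G1 simply because neither its S score nor its G2/M score is positive. If you purify S-phase mouse embryonic stem cells and score them alone, most can land in that class. The suspected reason is that they differ from the human tumors that supplied the markers. To stage such cells, you would derive markers against the fraction of each cell's genome that has replicated.

Now look at what is in this student's tube. The mice were only the hosts. These are human melanoma cells, the very kind behind the default lists, and her sort did not select a phase. She should go ahead with the standard analysis.

First, she removes residual mouse cells, doublets and poor libraries, as she would for any xenograft. Second, she log-normalizes the human counts with NormalizeData. Third, she takes the S and G2/M lists from cc.genes.updated.2019 and confirms that the symbols match her matrix.

Fourth, she runs CellCycleScoring on both clusters together, so that they share the same control genes. Each score is the average expression of the markers minus that of controls with similar abundance. Two negative scores give G1, and otherwise the higher score decides.

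Fifth, she makes the ordinary visual check. PCNA and the MCM genes should be enriched among the S calls, while TOP2A and PLK1 should be enriched among the G2/M calls.

Finally, she tabulates the labels by cluster within each tumor, treating tumors as her replicates. She describes the fractions as estimates from expression and notes that G1 includes resting cells.

Suppose the invasive-looking cluster comes out mostly G1. She can read that in the usual way, as a population with relatively few dividing cells. Nothing in her question calls for sequencing DNA or building a new marker set.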